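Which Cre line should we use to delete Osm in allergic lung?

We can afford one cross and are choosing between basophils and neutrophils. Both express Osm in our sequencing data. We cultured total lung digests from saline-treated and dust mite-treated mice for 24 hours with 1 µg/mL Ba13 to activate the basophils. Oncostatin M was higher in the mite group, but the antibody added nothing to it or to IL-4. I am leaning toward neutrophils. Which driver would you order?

Best answer: Your IL-4 did not rise either, so you have no evidence that the basophils were ever activated. In digested lung, Ba13 can fail to provoke secretion despite expression of its target gene, Cd200r3. These data cannot exclude basophils, so hold the order.

Repeat the assay at a million cells per well using MAR-1, which binds FcεRIα, at 1 µg/mL. Priming is unnecessary. Stop at 3 hours for a cleaner baseline, which also lets you catch LIF before its elevation disappears. Retain Ba13 in parallel, because results elsewhere are mixed and you should verify the difference yourself.

Give the saline and mite groups separate isotype wells and count their basophils. Mite exposure can increase basal and stimulated oncostatin M without expanding that population.

If MAR-1 raises IL-4 and oncostatin M, repeat with basophil-depleted or purified cells. That matters because MAR-1 can also bind Fcγ receptors, and your neutrophils remain a possible source. An oncostatin M response that disappears with depletion supports a basophil driver. If it persists, test neutrophils directly before breeding.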